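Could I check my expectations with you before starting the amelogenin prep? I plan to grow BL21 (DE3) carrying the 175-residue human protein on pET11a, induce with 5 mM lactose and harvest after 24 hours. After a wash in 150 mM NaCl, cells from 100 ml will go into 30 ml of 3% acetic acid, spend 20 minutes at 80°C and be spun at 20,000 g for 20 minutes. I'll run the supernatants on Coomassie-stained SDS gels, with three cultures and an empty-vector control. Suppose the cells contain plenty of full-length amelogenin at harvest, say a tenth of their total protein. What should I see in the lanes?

Hot acid would be a poor way to extract a typical globular protein, which stays soluble only while it stays folded. Your method relies on the host proteins unfolding and aggregating while the target remains dissolved and chemically intact, so the question is whether amelogenin can do both.

Precipitation is the first possible loss. Amelogenin is rich in proline and glutamine and largely disordered, with no cooperative fold to lose at 80°C. It assembles and is poorly soluble near neutral pH, but 3% acetic acid should hold your suspension at roughly pH 3, where its many histidines are protonated and it dissolves well. Even material deposited inside the cells should largely dissolve, and the wash removes medium that might raise the pH. Some will be trapped in the pellet, but that should only trim the yield.

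Hydrolysis is the other possibility. Hot dilute acid cuts preferentially beside aspartate, but amelogenin has few aspartates, and substantial cleavage generally takes hours or harsher conditions. Twenty minutes should leave most chains intact, while the acid and heat inactivate host proteases.

You should see one dominant band in all three culture supernatants, at roughly 20–25 kDa, since this protein of about 20 kDa tends to run a little slowly. There should be only faint host bands and perhaps a few minor fragments beneath it. The empty-vector lane should be nearly blank and lack that band. As a rough estimate, 100 ml at an OD of 3 contains 50 mg of protein, giving 5 mg of amelogenin, or up to about 0.17 mg/ml in your extract. A 10–15 µl load would then contain around 1–2 µg, which is readily visible with Coomassie. If the acid turns your sample buffer yellow, add a little Tris after mixing with the SDS and before boiling.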